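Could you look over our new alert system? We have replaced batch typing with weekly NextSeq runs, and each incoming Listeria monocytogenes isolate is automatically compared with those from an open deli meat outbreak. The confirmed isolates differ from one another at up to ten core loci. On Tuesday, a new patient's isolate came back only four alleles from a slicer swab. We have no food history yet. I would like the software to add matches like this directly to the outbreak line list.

Have it flag them for review. An unrelated isolate can be closer to members than they are to each other, so cutoffs and UPGMA can both admit it.

Each week, build a neighbor-joining tree, which allows unequal evolutionary rates. Use assembly-based calls, alone or combined with assembly-free calls. Include many source isolates and close unrelated controls, and root on an outgroup. Provisionally list patients inside the clade of source isolates and linked cases. Always confirm with whole-genome MLST or SNPs, even at four alleles, and obtain the food history. Validation is limited, so check that your controls stay outside.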